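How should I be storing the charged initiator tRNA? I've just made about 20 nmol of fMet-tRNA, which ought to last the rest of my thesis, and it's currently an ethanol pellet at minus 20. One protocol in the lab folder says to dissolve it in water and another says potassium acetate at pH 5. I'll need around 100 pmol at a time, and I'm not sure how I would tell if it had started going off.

Use the potassium acetate, about 2 to 10 mM at pH 5, and store aliquots at minus 80°C. The ester linking fMet to the tRNA hydrolyzes faster as pH and temperature rise, and water leaves the pH uncontrolled. Kept cold and mildly acidic, it should last for years, and your pellet is fine in the meantime.

- Spin the pellet down cold, rinse with cold 70% ethanol, and air dry briefly, since overdried RNA dissolves poorly.
- Dissolve it on ice in 200 µL of RNase-free buffer for about 100 µM. Check the concentration, taking one A260 unit as roughly 1.6 nmol.
- Dilute a quarter to 20 µM and make 5 µL aliquots in low-binding tubes, giving about 50 single uses. Keep the rest as 25 µL stocks to divide later.
- Flash freeze everything and split it between two freezers if you can. Thaw on ice and add it to your reaction buffer just before use.

Deacylation won't change the A260 or show on an ordinary denaturing gel. The usual first sign is falling initiation efficiency, so measure a baseline now and repeat it every six months or when results slip.

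If the methionine is radiolabeled, follow the fraction of counts precipitated by cold TCA. Otherwise, use acid urea PAGE at pH 5 in the cold, or hydrophobic interaction HPLC if you have it, which separates the species more clearly. Run uncharged initiator tRNA alongside, because the gel shift is small. Growth of the uncharged species means hydrolysis, whereas a smear or shorter fragments means RNase.

A modest loss of charge can usually be covered by adding a little more, since IF2 selects the formylated species. If it drops substantially but the RNA is intact, you can recharge and formylate the same material.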